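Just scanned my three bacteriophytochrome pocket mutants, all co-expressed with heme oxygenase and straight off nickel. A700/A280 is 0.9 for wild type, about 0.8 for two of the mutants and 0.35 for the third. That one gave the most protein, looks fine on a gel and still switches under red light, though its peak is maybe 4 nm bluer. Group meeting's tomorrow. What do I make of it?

Most likely the third mutant is a working photoreceptor diluted with apoprotein. Your best expresser could easily have outrun the biliverdin supply, and apoprotein looks the same on a Coomassie gel. Switching shows that the loaded fraction works, and a 4 nm shift is unremarkable for a pocket mutation. The other two look essentially like wild type.

The alternatives are that the mutation impairs biliverdin incorporation or lowers the bound chromophore's extinction coefficient. Residual Pfr could also depress A700, so first rescan after far-red illumination. Blank against elution buffer, since imidazole can inflate A280.

Then add a two- to threefold molar excess of biliverdin to an aliquot, leave it for an hour or two in the dark, desalt and rescan, with wild type alongside. If the ratio climbs towards 0.8, it was underloaded, and adding biliverdin to the lysate should fix the next prep. Slower expression may also let the supply keep up, so try tenfold less inducer beside your usual amount and choose by ratio as well as yield. If added biliverdin doesn't help, compare equal protein loads by zinc-induced gel fluorescence. A weak band indicates poor covalent attachment, while a normal one points to altered absorbance. Your existing scans help too, as a normal red-to-Soret ratio favours underloading.

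For tomorrow, show spectra normalized to A280 and say, "Photoactive and slightly blue-shifted, with about 40% of wild-type loading, assuming an unchanged extinction coefficient." Keep that figure relative, since wild type may not be fully loaded either. Don't call it a binding defect yet.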